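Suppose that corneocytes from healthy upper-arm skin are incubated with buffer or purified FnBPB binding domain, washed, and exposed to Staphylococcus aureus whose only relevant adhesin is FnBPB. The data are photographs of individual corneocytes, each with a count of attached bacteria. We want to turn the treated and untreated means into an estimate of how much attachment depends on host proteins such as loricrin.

Write the untreated mean as B + L, where B is background and L is ligand-dependent attachment. A blocker covering a fraction f of the sites removes roughly fL. If the bound blocker also catches bacteria, it adds fS, where S is the new attachment at full coverage. Thus:

Relative adherence = 100 × (B + L − fL + fS) / (B + L).

The observed loss is f(L − S), whereas the usual reading assumes it is fL. When S approaches L, adherence stays near 100% however well the ligand is covered. Because FnBPB promotes aggregation, S cannot be assumed to vanish, even without added zinc.

Two requirements follow. First, make S negligible by blocking with ClfB's domain, which shares loricrin, alongside equimolar FnBPB and nonbinding ClfA domains. Inhibition specific to ClfB then reflects the shared ligands collectively. Second, since totals cannot separate L from S, measure the fraction of bacteria in clumps in every photograph. New clumps with an unchanged total suggest bridging.

This model is hypothetical. Test for S by comparing capture of FnBPB-positive and FnBPB-negative bacteria on immobilised FnBPB domain.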